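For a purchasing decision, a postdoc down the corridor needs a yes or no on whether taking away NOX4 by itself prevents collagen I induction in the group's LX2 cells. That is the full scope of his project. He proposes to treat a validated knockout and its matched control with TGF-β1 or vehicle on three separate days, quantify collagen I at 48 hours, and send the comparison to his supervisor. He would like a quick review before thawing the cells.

This plan fits its purpose. Trouble would begin if he used continued collagen production to argue that activation needs no oxidase at all. Liver stellate cells in culture can go on activating through NOX1, with no increase in its expression, after NOX4 removal has eliminated their peroxide response to TGF-β. Resting peroxide can even be higher, as it is in edited hTERT-HSC pools. That broader argument would call for comparing absolute H₂O₂ and temporarily silencing NOX1 too.

His stated scope, though, is the effect of taking away NOX4 by itself, and the knockout tests precisely that. Any help from NOX1 is part of what happens when NOX4 alone is removed, so it belongs in the result. A double depletion would test an intervention that he has not been asked about.

Since reports from different laboratories disagree, he is right to measure the outcome in the group's own cells. He should thaw them and proceed as proposed. If collagen I still rises, his report should say that NOX4 removal alone does not prevent induction in this line.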